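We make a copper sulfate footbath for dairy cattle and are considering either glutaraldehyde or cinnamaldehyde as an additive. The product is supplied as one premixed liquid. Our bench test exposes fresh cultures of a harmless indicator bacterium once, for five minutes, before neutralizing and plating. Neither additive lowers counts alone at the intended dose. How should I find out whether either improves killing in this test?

Most people would compare each mixture with copper alone under one common protocol, and that is correct here.

A common protocol can mislead when you are asking whether an aldehyde can sensitize cells under any schedule. In *M. tuberculosis* cultures, methylglyoxal increases copper killing when the two arrive together but seems to protect when it comes first. Your product is premixed, however, and the cells meet it once. Neither ingredient can arrive ahead of the other, so a pretreatment arm would answer nothing about this test.

Prepare vehicle, copper alone, each additive alone and each complete mixture, matching pH and solvent. Include several copper strengths so that at least one leaves countable survivors. Verify that your neutralizer stops both ingredients without harming the cells. Then expose for five minutes, neutralize and plate serial dilutions.

Calculate log10(mixture / additive alone) − log10(copper alone / vehicle). A negative value that repeats with independent cultures shows improved killing. Choose between the additives on that basis, and limit the claim to these bench conditions.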